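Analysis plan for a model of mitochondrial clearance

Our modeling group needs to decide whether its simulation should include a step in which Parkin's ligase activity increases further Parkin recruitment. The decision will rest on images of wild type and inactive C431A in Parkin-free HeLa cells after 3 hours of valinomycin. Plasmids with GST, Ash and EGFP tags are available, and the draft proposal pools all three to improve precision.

We will not pool across tags. Dimeric GST and oligomeric Ash allow C431A to accumulate through phospho-ubiquitin binding, bypassing the feedback in which deposited ubiquitin becomes new docking sites. Including them would shrink the gap between mutant and wild type and could lead us to delete a real step from the model. The rescue is thought to come from tag self-association, but the exclusion holds whatever the mechanism.

The primary analysis will use only EGFP fusions, which preserve the mutant's defect. Cells will receive 10 μM valinomycin or DMSO for 3 hours, and we will compare constructs within the same expression range. For each independent experiment, we will calculate the gain in mitochondrial enrichment over DMSO, then subtract the mutant gain from the wild-type gain.

If wild type fails to respond or the mutant matches it, we will troubleshoot with HA-only constructs before fitting. If the mutant consistently falls short, we will retain the feedback step and constrain it with the EGFP difference alone.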